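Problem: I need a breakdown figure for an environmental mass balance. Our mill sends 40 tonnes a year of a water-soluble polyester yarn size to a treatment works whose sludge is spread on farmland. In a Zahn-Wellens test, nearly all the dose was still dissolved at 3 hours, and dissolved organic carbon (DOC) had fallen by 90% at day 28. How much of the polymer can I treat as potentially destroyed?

Most people would multiply 40 tonnes by 90%. However, DOC also falls when carbon sticks to sludge or glass. The 3-hour check misses fragments that form and sorb later, so material counted as destroyed could reach the fields. For now, report 90% DOC removal, stating that biodegradation was not distinguished from sorption and may be substantially lower.

Measure oxygen uptake and DOC in the same bottles:

1. Aerate fresh sludge overnight and wash it. Use 100–500 mg/L solids, at 2.5–4 mg solids per mg test carbon.
2. Prepare replicate sealed bottles with pressure sensors and sodium hydroxide CO₂ traps, including blanks, reference controls and toxicity controls.
3. Allow headspace oxygen for the polymer's full demand plus roughly 1–1.3 mg per mg solids, confirming this with the blanks.
4. Incubate in darkness at a constant 22–25 °C for 28 days, measuring initial and final DOC.
5. Calculate grams of oxygen consumed as 32ΔPV/(8.314T), with pressure drop in pascals, headspace in cubic metres and temperature in kelvin.
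6. Calculate percentage biodegradation as 100 × (test uptake − blank uptake)/theoretical oxygen demand of the dose. Use measured chemical oxygen demand if the formula is uncertain.
7. Require 60% reference degradation within 14 days, blank uptake at most 150 mg/L, replicate relative standard deviation at most 20% and final pH 6.0–8.5. Reduce loading if blanks run high.

Expect oxygen to trail DOC by roughly 10–20 points because some carbon becomes biomass. A much wider gap, with oxygen below 60%, suggests removal without mineralization. In that case, test suspect monomers and analyse residues.

Base your balance on the oxygen result, treating it as potential breakdown rather than plant performance. Evidence for the overestimate is thin and supplies no correction factor. This modified test is not standardized and cannot prove that every constituent degrades.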